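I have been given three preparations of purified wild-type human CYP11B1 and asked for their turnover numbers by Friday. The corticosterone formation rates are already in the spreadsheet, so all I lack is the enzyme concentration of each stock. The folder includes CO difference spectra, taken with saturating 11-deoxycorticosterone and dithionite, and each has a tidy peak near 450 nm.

Those peaks count only reduced enzyme, and dithionite reduces just part of CYP11B1, even when substrate is saturating. Missing half would double my kcat. I'll repeat the spectra with 5 mM Cymal-5 replacing the steroid, since this detergent allows full conversion. After dithionite and CO, the absolute spectrum must peak near 448 nm with no band left at 392 or 420 nm. Then stock µM is (ΔA450 − ΔA490) × dilution / 0.091 for a 1 cm path. Otherwise, I'll use unreduced, substrate-saturated enzyme and calculate A393 × dilution / 0.096.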